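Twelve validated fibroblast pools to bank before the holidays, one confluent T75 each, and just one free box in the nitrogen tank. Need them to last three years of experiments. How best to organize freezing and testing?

I would freeze six vials per pool now, filling 72 slots of an 81- or 100-place box.

- Feed the day before, then freeze roughly 300,000 to 500,000 cells per vial in serum-containing medium with 10% DMSO. Cool overnight in a controlled-rate container at minus 80°C, then transfer to nitrogen.
- At harvest, save spent medium for mycoplasma testing and a small pellet for identity testing. Record passage numbers and positions.
- Thaw one vial per pool to check recovery and phenotype, keeping a small backup culture until it passes.
- Reserve two as untouched masters and use three as yearly starters, refreezing early working vials as slots open. Limit each culture to about five to ten passages.

If possible, store one master per pool in another lab's tank.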